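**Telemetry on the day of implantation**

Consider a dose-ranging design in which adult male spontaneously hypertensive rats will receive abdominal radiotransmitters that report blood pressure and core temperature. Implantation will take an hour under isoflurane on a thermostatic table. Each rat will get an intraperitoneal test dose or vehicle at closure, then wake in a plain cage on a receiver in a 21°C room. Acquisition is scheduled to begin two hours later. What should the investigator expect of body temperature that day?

Start acquisition at waking, and keep each rat's cage half over a 37°C mat for six hours. Without that warmth, expect that these rats may cool by 2–3°C within about an hour, vehicle animals included. Anesthesia probably leaves their temperature control impaired, although the operation or injection may also contribute. Telemetry will reveal the fall only if it is running, and a record that opens at two hours can miss the minimum.

House the animals singly, leave the unheated half accessible, and confirm that the mat does not disturb reception. Record the air temperature beside the cages. In the first four to six rats, inspect readings at waking and at 20, 45, 60, 90 and 120 minutes. Warmed animals should stay warmer than unheated ones, but the setup still needs checking. Adjust the warming and repeat if any falls below about 36°C. Above about 38.5°C, lower the heat and look for fever.

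Similar curves across doses can conceal cooling shared by every group. Confirm normal absolute temperatures in the vehicle animals before interpreting a dose response.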